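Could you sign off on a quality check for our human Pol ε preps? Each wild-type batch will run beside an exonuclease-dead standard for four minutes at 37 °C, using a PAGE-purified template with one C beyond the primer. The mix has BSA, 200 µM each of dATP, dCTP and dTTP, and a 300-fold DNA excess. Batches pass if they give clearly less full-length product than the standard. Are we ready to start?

Your pass rule assumes that the one error you provoke is an error that healthy enzyme corrects. Correction systems can be uneven, and when the chosen challenge gets by them, a sound sample reads just like a broken one.

Your challenge is a C with no dGTP available. Good wild-type Pol ε can run through that about as often as your dead standard, inserting mostly A. Escape of that mispair from proofreading is the suggested reason, but it isn't proven. You might reject every batch and spend weeks repurifying. Experience differs among labs, so see whether it happens in yours before adopting the rule.

Take a batch that demonstrably trims a mismatched primer in the absence of dNTPs, and match it to the standard by polymerase activity. Compare the pair on your present template and on ones with a single A, G or T, omitting dTTP, dCTP or dATP as appropriate. Keep your DNA excess and the 200 µM nucleotides. Then write the pass rule around whichever A, G or T template distinguishes them most clearly.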